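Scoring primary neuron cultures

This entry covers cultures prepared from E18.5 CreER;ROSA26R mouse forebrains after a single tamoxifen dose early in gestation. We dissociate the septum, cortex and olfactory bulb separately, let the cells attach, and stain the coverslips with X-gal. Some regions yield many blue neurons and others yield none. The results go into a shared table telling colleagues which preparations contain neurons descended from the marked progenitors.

Entering "lineage absent" for a colorless coverslip confuses undetected cells with missing cells. Color requires both earlier recombination and ongoing reporter expression.

1. Examine induction first, since effective drivers let ROSA26R label most adult forebrain neurons. Establish that Cre acts before the neurons arise, compare adjacent dosing days, and eliminate any neomycin cassette, which can lower labeling.

2. Stain intact sections too, because dissociation can lose cells.

3. Where a negative matters, prepare a parallel cross with Tau-lox-STOP-lox-mGFP-IRES-nLacZ. Keep dose, age, section level and culture time equal. Neurons revealed only by Tau suggest ROSA26R under-reporting. Retain ROSA26R for progenitors, which Tau does not show.

4. Judge each line by that comparison. Laboratories disagree about ROSA26R's completeness. The unexplained gaps come from qualitative observations in Fgf8-CreER and Fgf17-CreER brains, including late embryos, and may not apply to your cultures.

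5. Investigate unexpected positives with tamoxifen-free controls and Cre in situ hybridization, to exclude leak or expression elsewhere.

6. Enter negatives as "not detected," with driver, dosing day and reporter, so colleagues know their limits.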